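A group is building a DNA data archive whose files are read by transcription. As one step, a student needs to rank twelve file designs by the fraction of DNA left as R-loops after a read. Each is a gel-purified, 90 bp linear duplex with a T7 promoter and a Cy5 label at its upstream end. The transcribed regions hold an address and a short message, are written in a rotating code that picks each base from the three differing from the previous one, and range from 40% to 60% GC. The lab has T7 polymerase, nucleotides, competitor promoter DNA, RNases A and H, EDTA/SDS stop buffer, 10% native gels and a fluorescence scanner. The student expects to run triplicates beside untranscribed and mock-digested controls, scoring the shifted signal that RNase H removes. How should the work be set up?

The rotating code prevents homopolymer errors, but it also guarantees that no transcript contains even two consecutive Gs within the coded region. Runs of G are among the strongest aids to R-loop initiation, and these short linear templates have no supercoiling to help RNA compete with the displaced strand. A GC content of 60% does not necessarily compensate. There is therefore a substantial risk, though no certainty, that all twelve designs will sit near background and the ranking will reflect noise. That could be good news for the archive, but the planned controls cannot distinguish it from an assay that fails to detect hybrids.

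RNase A could produce the same blank result. It clears free transcript, but at the low salt of a transcription buffer it can also attack RNA paired with DNA, so the surviving signal may partly measure resistance to digestion.

The remaining components are less troubling. Polymerase and RNase A can both bind DNA and shift it, but SDS should release them. Competitor promoter is unlabelled and shares little or no sequence with the transcripts. Cy5 sits in the same upstream position in every design, so it should not bias their order, and dependence on RNase H excludes most unrelated slow bands.

The work should begin with a pilot of three designs spanning the GC range, beside a positive control of the same length and label whose non-template strand is G-rich, with several GGGG runs just after the start site. RNase A digestion should take place in about 0.3 M NaCl, added after the RNase H or mock incubation. If the control and designs give measurable RNase H-sensitive shifts, the full triplicates can proceed. If only the control shifts, one screen of the remaining designs is enough, with undetectable ones reported as tied. If the control fails, no ranking should yet be trusted.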